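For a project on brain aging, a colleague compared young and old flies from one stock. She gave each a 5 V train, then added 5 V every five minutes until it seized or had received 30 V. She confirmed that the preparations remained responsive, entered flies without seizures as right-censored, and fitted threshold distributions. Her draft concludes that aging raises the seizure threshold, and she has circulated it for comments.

The preparation checks are useful, but the conclusion needs another experiment. The model assumes that a fly arrives at 30 V with the threshold it had when mounted. Subthreshold trains can apparently suppress subsequent seizures across five-minute rests. If that protection is stronger in old flies, the fit would report a higher threshold even if both ages began alike. Limited evidence suggests that protection varies among genotypes, and an age difference remains a possibility to test.

She should randomly split fresh flies of each age between her original series and one starting well above typical responder voltages, for example 20, 25, and 30 V. The main comparison is the fraction seizing by 30 V, which fixed thresholds predict will be the same under either series. Because old flies may tolerate mounting differently, she should also include high-start groups held for an extra 15 minutes.

If old flies seize less under both series, reduced susceptibility is supported. If they catch up when the weak trains are omitted, she should withdraw the fitted thresholds and report the fractions for each schedule.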